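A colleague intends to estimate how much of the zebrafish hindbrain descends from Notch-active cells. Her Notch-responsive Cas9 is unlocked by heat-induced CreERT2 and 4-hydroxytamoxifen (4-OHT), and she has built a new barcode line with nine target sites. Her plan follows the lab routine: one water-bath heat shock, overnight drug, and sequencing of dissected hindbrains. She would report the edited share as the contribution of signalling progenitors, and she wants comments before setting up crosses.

The estimate treats every unedited barcode as a lineage without signal, yet it rests on one shock. With the four-site Notch recorder, that leaves most brain barcodes unedited, and three well-separated shocks look scarcely better on a gel. An early shock plus cycling edits most mappable ones, although it favours large deletions.

That benefit isn't established for a nine-site barcode, so she should split one clutch between her routine and cycling, with matched 4-OHT.

The cycling half gets 37°C for 35 minutes at 8 hours post-fertilization, then a night in 10 µM 4-OHT at 28.5°C. At 24 hours, carriers go into individual PCR tubes holding 100 µl of embryo medium with 10 µM drug. A thermocycler alternates 25 minutes at 37°C with 45 minutes at 28.5°C sixteen times, with fresh drug after the fourth round. Four hours in dishes of 10 µM drug at 28.5°C completes the treatment.

At three days, she should sequence hindbrains from several carriers of both transgenes per group, chosen regardless of Cas9 fluorescence. I recommend choosing her schedule from those edited fractions.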